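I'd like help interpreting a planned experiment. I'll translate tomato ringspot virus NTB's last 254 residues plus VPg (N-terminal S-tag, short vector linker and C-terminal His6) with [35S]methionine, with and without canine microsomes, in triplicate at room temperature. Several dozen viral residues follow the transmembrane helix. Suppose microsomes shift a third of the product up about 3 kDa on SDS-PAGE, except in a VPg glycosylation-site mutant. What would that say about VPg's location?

The useful fact is that oligosaccharyltransferase works on the lumenal side of the ER membrane. One N-linked core glycan adds roughly 2–3 kDa, so a shift of that size, requiring both microsomes and the VPg site, points to that site having entered the lumen. The mutant makes glycosylation elsewhere, including the vector sequence, an unlikely explanation.

I did consider whether the tags could impose an unnatural orientation. To do so, they would have to override the helix's hydrophobicity and the charges immediately flanking it. Your His6 is small, mostly uncharged at translation pH, and separated from the helix by several dozen viral residues. It is also made last, when membrane engagement may already have begun. The S-tag and linker are far away on the other side. A modest effect on efficiency is conceivable, but these additions are unlikely to create the lumenal orientation.

Signal peptidase could also cut after the helix and complicate the pattern. That would generate smaller fragments, however, and would not explain an upward shift that depends on the glycosylation site. At most, it would remove some translocated molecules from the full-length bands and make you underestimate their share.

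I would conclude that VPg is translocated into the microsomal lumen in at least roughly a third of the product, consistent with the helix spanning the membrane with its N-terminal side cytosolic and its C-terminal side lumenal. The unshifted remainder need not have the opposite orientation, because both insertion and glycosylation are commonly incomplete in vitro. Endo H or PNGase F treatment should collapse the upper band, providing a simple confirmation. State the conclusion for this NTB-VPg fragment in microsomes, since it does not establish the location of every VPg-containing form during plant infection.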